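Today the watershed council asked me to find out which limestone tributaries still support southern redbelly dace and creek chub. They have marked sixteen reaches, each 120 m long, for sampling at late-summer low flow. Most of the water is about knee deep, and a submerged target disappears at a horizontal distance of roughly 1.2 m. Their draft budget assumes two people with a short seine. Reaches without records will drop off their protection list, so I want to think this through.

Seines, like eyes, detect fewer fish as water gets cloudier, so netting would not spare me the cost of marginal visibility. Knee-deep water, meanwhile, benefits only a snorkeler. For midwater minnows I can often expect a short seine to produce just a third to a half as many detections, which could cost occupied reaches their protection.

I am rewriting the budget for snorkeling. We will confirm more than 1 m of visibility on arrival, then work upstream through all wadeable habitat at around 2 m per minute, surveying every reach at least twice.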